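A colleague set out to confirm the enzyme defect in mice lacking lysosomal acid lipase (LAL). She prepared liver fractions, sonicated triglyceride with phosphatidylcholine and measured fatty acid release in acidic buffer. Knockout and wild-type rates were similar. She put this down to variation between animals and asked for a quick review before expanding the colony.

Put a negatively charged phospholipid into the emulsion first. Use 45 µM total phospholipid, with phosphatidylinositol replacing a quarter of the phosphatidylcholine on a molar basis. Her original mixture handicaps LAL and favours the liver's other acid lipases, so it can conceal even complete deficiency. More mice would not change that. She should rerun her existing fractions on both mixtures, with vehicle or 20 µM Lalistat 2. Phosphatidylinositol should pull the genotypes apart, and the inhibitor should barely touch whole-body knockouts. Her first recipe remains useful for studying the remaining enzymes.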